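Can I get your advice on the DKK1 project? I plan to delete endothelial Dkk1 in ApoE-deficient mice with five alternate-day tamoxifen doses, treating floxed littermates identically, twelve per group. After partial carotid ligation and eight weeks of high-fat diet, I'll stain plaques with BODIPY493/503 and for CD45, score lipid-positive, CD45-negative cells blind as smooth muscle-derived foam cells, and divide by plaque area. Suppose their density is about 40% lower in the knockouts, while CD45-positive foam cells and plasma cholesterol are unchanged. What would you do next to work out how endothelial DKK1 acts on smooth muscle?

I first ask what is being counted: cells containing neutral lipid and lacking a leukocyte marker. Endothelial cells, including those undergoing mesenchymal transition under disturbed flow, and fibroblast-like cells could also qualify. To explain the whole result, though, they would have to make up at least 40% of that pool and vanish entirely in the knockouts. Smooth muscle is the main source of non-leukocyte foam cells in ApoE-deficient plaques, so I think that unlikely. Requiring ACTA2 would actually miss many, because these cells lose contractile markers. Unchanged CD45-positive foam cells also argue against a general staining difference or simple dilution by larger plaques.

I next wonder whether the lower density means less lipid per smooth muscle cell or fewer such cells entering the plaque. Either could produce the full 40%, and they suggest different mechanisms. If lipid handling were unaffected, I would expect fewer CD45-negative intimal cells overall, with the same fraction lipid-positive. Your existing sections can separate these possibilities, using nuclear counts and excluding the luminal lining.

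I would take the result as reasonable evidence that endothelial DKK1 promotes smooth muscle foam cell accumulation, and move to co-culture. I would expose control and DKK1-depleted endothelium to oscillatory shear, confirm the difference in secreted DKK1, and test its effect on smooth muscle cells given modified LDL. Restoring lipid loading with recombinant DKK1, and blocking it with neutralising antibody in transferred control medium, would support direct paracrine action. I would then separate labelled LDL uptake from cholesterol efflux to apoA-I, measuring ABCA1 and scavenger receptors, and test LRP6/β-catenin signalling against CKAP4/Akt by manipulating each in the smooth muscle cells. If the sections instead show fewer cells with unchanged loading, I would use the same system to study migration, proliferation and survival.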